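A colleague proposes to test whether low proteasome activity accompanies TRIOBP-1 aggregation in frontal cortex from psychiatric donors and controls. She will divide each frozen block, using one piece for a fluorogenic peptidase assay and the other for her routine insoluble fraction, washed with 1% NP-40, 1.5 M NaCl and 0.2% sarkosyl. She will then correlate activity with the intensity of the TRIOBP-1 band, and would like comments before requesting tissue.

The fractionation needs changing, because it could invert the correlation. TRIOBP-1 binds actin, and these washes are mild enough to leave actin in rodent brain pellets. In certain human cortex samples, they yield about half as much TRIOBP-1 from schizophrenia and depression patients as from controls, although stringent pellets are positive far more often in the patients. The mild signal might be largely functional, actin-bound protein, but that has not been shown. Stringent washing clears detectable actin from rodent pellets while sparing aggregated DISC1, making it the better basis for judging aggregation.

She should work at 0–4 °C, with 50 mM HEPES pH 7.5 in every extraction and wash buffer.

1. Make a 10% (w/v) homogenate in 250 mM sucrose, 5 mM MgCl2, 100 mM potassium acetate, 2 mM PMSF and protease inhibitors, and save some.
2. Add Triton X-100 to 0.5% and spin at 20,000 × g for 20 minutes. Resuspend in the same Triton buffer and repeat. Use 130,000 × g for 45 minutes thereafter.
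3. Wash twice in 1.6 M sucrose, 100 mM potassium acetate, 1 mM PMSF and 0.5% Triton.
4. Rotate for 16 hours in 1 M NaCl, 20 mM MgCl2, 30 mM CaCl2, protease inhibitors and 40 units/mL DNase I. Spin, then wash once without DNase and twice in 0.5% sarkosyl.
5. Dissolve in 10 mM Tris, 0.5 M triethylammonium bicarbonate, 8 M urea and 1% SDS, and blot beside the homogenate.

Above all, she should first blot input and pellet from pilot tissue with a known aggregate. If actin lingers, she can try harsher washes, and if the aggregate vanishes, gentler ones. Imaging is the fallback should nothing separate them.

I recommend approval on that basis, with bands scored blind and proteasome activity compared between donors with and without a detectable stringent band.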